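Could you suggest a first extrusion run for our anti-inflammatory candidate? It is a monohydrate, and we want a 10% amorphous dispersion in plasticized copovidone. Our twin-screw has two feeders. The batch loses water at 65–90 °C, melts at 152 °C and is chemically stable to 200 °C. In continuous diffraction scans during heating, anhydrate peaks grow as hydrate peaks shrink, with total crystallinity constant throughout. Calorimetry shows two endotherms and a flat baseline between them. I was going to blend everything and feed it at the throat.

The usual approach is to feed one preblend through progressively hotter zones, and its flaw appears with hydrates that become briefly disordered on losing water. They can recrystallize before the polymer is fluid enough to take them up. Such drugs are better fed separately into premelted, cooled polymer just before a kneading block.

Your batch, however, keeps its crystallinity throughout dehydration. It passes directly to a crystalline anhydrate, so there is no disorder to capture. Go ahead with your preblend.

1. Weigh out hydrate equal to dry batch mass × 0.10 / (1 − hydrate water fraction), and blend it with the polymer and plasticizer.
2. Feed at the throat and ramp the barrel to about 160 °C as a first setting, above the drug's melting point and well below its stability limit.
3. Knead in the hot section, vent the steam, and monitor torque and actual melt temperature.
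4. Inspect the cooled strand by polarized light microscopy, which catches traces that diffraction misses, and assay the drug.

If crystals remain, adjust mixing, residence time, temperature or loading as you normally would.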